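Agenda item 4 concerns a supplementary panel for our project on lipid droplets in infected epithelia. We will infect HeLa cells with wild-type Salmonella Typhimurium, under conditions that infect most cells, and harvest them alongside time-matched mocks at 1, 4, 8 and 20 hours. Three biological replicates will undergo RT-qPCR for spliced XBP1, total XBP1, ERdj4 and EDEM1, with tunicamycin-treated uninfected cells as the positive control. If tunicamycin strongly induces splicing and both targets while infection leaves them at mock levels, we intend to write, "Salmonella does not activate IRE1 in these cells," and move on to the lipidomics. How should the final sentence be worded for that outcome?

We should first ask how much of a response could hide in a bulk measurement. If 70% of cells are infected and their spliced XBP1 rises fivefold, the population rises nearly fourfold, which three replicates should readily show. Bystanders therefore cannot conceal a strong general response. The same rise confined to a heavily colonized 5% would give only 1.2-fold, so we can speak only of what is detectable across the culture.

Timing is a modest limitation. Spliced XBP1 can appear and fade within a few hours, so a pulse could fit between 8 and 20 hours. ERdj4 and EDEM1 lag behind splicing and widen our window somewhat, and a sustained response would be hard to miss. Naming the sampled times deals with this. The matched mocks cover culture ageing, total XBP1 separates splicing from transcript abundance, and tunicamycin shows that both the cells and the assay work.

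The larger gap lies between what we measure and the protein named in our sentence. Our readouts look like several independent tests, but both targets lie downstream of spliced XBP1, so they largely report one output. IRE1 also autophosphorylates, signals through TRAF2 to JNK and degrades other RNAs, and these activities need not track splicing. There is also a risk that infection restrains splicing despite upstream activation, which tunicamycin in uninfected cells cannot exclude. We have no evidence that this happens, and resolving it would be disproportionate for a supplementary panel when narrower wording costs nothing.

We should write, "Under these conditions, Salmonella infection did not detectably increase XBP1 splicing or ERdj4 and EDEM1 mRNA in HeLa cells relative to time-matched mocks at 1, 4, 8 or 20 hours, whereas tunicamycin strongly induced all three in uninfected cells." I am confident that outcome would support this sentence, and we can then proceed to the lipidomics.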